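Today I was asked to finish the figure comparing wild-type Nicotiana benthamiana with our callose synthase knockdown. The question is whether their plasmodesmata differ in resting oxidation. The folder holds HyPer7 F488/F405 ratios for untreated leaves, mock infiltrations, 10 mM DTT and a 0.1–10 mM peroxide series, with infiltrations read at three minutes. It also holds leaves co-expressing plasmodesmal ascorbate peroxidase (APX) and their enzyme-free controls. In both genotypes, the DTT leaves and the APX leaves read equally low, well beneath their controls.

My default is to scale each genotype between its own DTT and peroxide readings. When would that mislead me? In tissue with disturbed redox balance, such as leaves depleted of salicylic acid, DTT can push HyPer7 towards oxidation, probably by provoking peroxide production. The supposed minimum is then too high, and that genotype looks more reduced than it is.

That is not happening in these leaves. DTT takes both genotypes below mock, and just as far down as APX does by an independent route. Ordinary calibration is right, and I can do it this afternoon.

First, I will calculate a background-subtracted F488/F405 ratio for each leaf, keeping the plant as my unit of replication.

Second, I will take each genotype's mean DTT ratio as its Rmin. These values come from leaves without added APX, as they should.

Third, I will take its mean ratio with 10 mM peroxide as Rmax, again from leaves without added APX, since the enzyme blunts the response. The concentration series lets me confirm that the signal has levelled off. The three-minute timing is suitable because oxidation can fade with longer exposure.

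Fourth, I will convert every untreated ratio, R, using 100 × (R − Rmin)/(Rmax − Rmin) and the endpoints of its own genotype.

Fifth, I will make sure each mean resting ratio falls between its endpoints, then plot the raw ratios beside the scaled values. A real difference between knockdown and wild type should be visible in both panels.

Finally, I will label the axis as an oxidation index. It is not a peroxide concentration, and calling it an oxidised fraction would require complete endpoints and a correction for the change in brightness at 405 nm. The legend will state that each genotype was calibrated with its own DTT and peroxide values. I have no reason to borrow wild-type endpoints or grow more plants.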